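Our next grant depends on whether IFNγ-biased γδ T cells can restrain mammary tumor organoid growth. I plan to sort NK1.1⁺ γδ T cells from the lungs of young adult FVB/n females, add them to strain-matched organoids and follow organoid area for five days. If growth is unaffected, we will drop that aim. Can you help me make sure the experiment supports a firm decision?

The detail that stands out is your FVB/n donors. Their lung NK1.1 staining leans toward CD27⁻, IL-17-biased γδ T cells, whereas C57BL/6J staining leans toward CD27⁺, IFNγ-biased ones. You could abandon the aim after testing the opposite subset.

Validate the input ahead of any co-culture. Expose pooled lung cells to PMA, ionomycin and brefeldin A for three hours, then measure NK1.1, CD27 and both cytokines in the same cells. Include a C57BL/6J reference, a no-stimulation sample and fluorescence-minus-one controls. Demand that a marker increase IFNγ-producer frequency and reduce IL-17A-producer frequency against the total γδ gate. The likely choice is CD27.

Switching is not guaranteed to work. We lack established purity and recovery figures for that FVB/n sort, and Ifng transcripts in Cd27-low cells suggest it may omit some producers. Unchanged organoid growth therefore would not rule out an effect of all IFNγ-producing γδ T cells.

If validation favors CD27 alone, run the organoids with CD27⁺ cells, ignore NK1.1 when sorting, and frame the grant decision around that enriched population.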